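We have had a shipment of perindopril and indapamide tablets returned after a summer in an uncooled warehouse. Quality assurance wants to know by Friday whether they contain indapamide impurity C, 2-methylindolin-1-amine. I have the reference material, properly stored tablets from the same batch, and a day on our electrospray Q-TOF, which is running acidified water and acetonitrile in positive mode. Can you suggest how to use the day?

Plan around m/z 147.0917. Impurity C can shed two hydrogens and register chiefly as [M+H−2H]⁺, so relying on the expected 149.1073 risks overlooking it.

In the morning, acquire low-energy full scans of fresh reference solution and spiked extracts of your good tablets. View each mass individually at roughly ±0.003 Da. The case for 147 comes from just one instrument, so settle on whichever ion repeatedly gives the cleaner signal over noise. Faint positives need not show both.

Then fix the retention time, because the degradant 2-methylindol-1-amine produces exactly the same 147.0917. Run it too if you can borrow some. Count only the peak that lines up with impurity C.

In the afternoon, run the returned tablets between low and high spikes, confirming that sensitivity and the balance of the two ions stay steady.

Should the amine be missing, check 145.0760 for further oxidation and use negative mode for the partner acid at 233.9633. Weigh those findings against any loss of indapamide before telling quality assurance that no hydrolysis occurred.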